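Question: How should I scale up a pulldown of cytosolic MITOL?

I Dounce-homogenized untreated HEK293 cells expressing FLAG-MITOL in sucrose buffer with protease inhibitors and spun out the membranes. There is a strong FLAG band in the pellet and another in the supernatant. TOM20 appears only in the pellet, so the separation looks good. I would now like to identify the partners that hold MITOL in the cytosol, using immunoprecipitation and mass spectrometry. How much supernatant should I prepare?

Best answer: First find out whether that pool exists before lysis. Despite having four transmembrane segments, tagged MITOL can come off mitochondria in substantial amounts during fractionation, while TOM20 stays behind. Your pulldown could identify partners it met in the tube. One suspected cause is continued extraction by p97/VCP, which protease inhibitors do not block.

Split a fresh harvest. Homogenize half with 10 µM NMS-873, a p97 inhibitor, in the buffer and half with vehicle, working quickly on ice. Do not dose the living cells, since that blocks real relocation. Clear the nuclei, then pellet at 3,000 × g and again at 100,000 × g. Blot equal cell equivalents for FLAG, TOM20, PMP70 and LDH. Divide the final supernatant's FLAG signal by the sum of all three fractions, which should match the input.

A smaller share with inhibitor points to release after lysis. The drug's benefit apart from the spins is unproven, so if nothing changes, titrate it and see whether the soluble band grows as the homogenate stands. Scale up only if imaging of intact cells also supports a cytosolic pool.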